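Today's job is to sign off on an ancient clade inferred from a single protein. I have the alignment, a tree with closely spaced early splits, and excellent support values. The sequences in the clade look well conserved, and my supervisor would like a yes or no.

Conservation itself could unite them if their faster relatives were drawn elsewhere, and support values would not reveal that. I will rank divergence without this tree, using unique substitutions at conserved columns and how often random sequences attach to each branch under parsimony. Then I will strip out the most divergent and rank again, several times, because extremes hide moderate cases. If the clade is simply the sequences that stay slowest, my answer is "unresolved" until other genes, indels or introns corroborate it. More sites alone could reinforce the error.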